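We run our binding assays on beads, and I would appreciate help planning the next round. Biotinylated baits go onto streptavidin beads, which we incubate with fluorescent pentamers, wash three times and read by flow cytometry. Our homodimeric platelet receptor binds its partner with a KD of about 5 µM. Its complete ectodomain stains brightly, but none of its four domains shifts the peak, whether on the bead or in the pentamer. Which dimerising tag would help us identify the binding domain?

You may not need a tag. Measure all four negative domains by surface plasmon resonance (SPR) first. Your beads share two features with pentamer plate assays, which can miss a domain that binds with almost intact affinity by SPR: pentamerisation need not rebuild the native dimer, and complexes must survive washing. It is unsettled whether either feature causes the misses, and the evidence is too narrow to promise recovery.

1. Prepare streptavidin chips with roughly 150 response units of tag-only reference. Capture every domain and the complete ectodomain separately at reference capture × construct mass / reference mass. A construct twice the mass of the tag therefore needs 300 units.
2. Use a monomeric version of the partner, gel-filtered just before the run. Your staining pentamer would exaggerate affinity.
3. Cover approximately 0.5 to 50 µM. Set the flow to 20 µl/min for plateaus and 100 µl/min for kinetics.
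4. Subtract the reference and fit the plateaus against concentration C using R = Rmax × C / (KD + C). Judge KD and dissociation rate against the complete ectodomain in the same orientation.
5. Calculate the expected Rmax as captured response × partner mass / fragment mass. If the fitted value is much lower but KD is normal, probably only some molecules are active.
6. Give any silent domain another run at higher density, raising the reference to match.
7. Confirm that duplicates overlay after regeneration and that independent protein batches agree.

Specific, saturable binding close to the intact affinity locates the main site, whatever the cytometer showed. It does not establish that the domain works as a monomer. Should all four fail on the chip too, examine their folding and oligomeric state. That is the time to try dimerising tags and neighbouring pairs, since some repeats bind only together.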